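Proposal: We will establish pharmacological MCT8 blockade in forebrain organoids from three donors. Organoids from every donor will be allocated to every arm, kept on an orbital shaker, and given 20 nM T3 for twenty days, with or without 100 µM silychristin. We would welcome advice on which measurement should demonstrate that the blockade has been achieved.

Review: Donor variation would be the usual objection, but each line supplies its own control. My concern is the distance between the event you want to prove and the responses most easily measured. When many processes separate an intervention from its readout, the readout's direction may say little about whether the intervention worked.

For you, the event is hormone entry and the convenient readout is HR, KLF9 or DIO3. On this schedule silychristin can raise these transcripts above T3 alone, as does the deiodinase inhibitor iopanoic acid. Other transporters may keep signalling going, but the increase is unexplained. You could report a successful blockade as a failure.

Please make T3 depletion the primary endpoint, and do not require reduced expression. Add vehicle, organoid-free T3 wells and T3 with 30 µM iopanoic acid, starting inhibitors 24 hours early. Keep six to ten organoids in 4 mL, and collect medium for LC-MS/MS 72 hours after the final complete change. Calculate 1 − (T3 with organoids / T3 without), checking size and apoptosis because lost tissue also lowers it. Measure 3,3′-T2 and 3′-T1 too. Reduced depletion with unchanged T2 / (T2 + T1) supports transport inhibition, whereas a high share points to deiodinase inhibition.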